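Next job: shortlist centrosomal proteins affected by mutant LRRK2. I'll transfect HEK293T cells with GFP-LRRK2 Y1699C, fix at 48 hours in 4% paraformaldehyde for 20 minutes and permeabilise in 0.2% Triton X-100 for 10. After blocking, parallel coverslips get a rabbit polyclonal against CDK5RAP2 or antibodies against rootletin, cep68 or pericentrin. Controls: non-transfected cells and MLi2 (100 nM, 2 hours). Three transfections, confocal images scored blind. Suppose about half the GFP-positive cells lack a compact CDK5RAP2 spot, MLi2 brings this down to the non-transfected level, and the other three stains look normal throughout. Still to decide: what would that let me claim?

Paraformaldehyde and Triton staining works best on accessible structures and assumes that epitopes remain reachable after crosslinking. Centrosomes are dense, and active LRRK2 recruits phosphorylated Rabs and their partners nearby, so a missing spot could reflect masking that MLi2 also reverses. However, masking would have to hide most epitopes recognised by a polyclonal while sparing pericentrin in the same matrix. Your controls also show that this fixation permits CDK5RAP2 detection. Real displacement is much likelier, and methanol fixation would be an easy confirmation.

Centrosome loss or general damage from overexpression also fits poorly. It would have to affect half the transfected cells, yet leave three other markers normal and reverse within two hours.

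You could shortlist CDK5RAP2 and claim that expressing Y1699C LRRK2 reversibly disrupts its compact centrosomal localisation in a kinase-dependent manner, with no detectable change in rootletin, cep68 or pericentrin. That does not establish degradation or direct phosphorylation of CDK5RAP2. To say that the effect is specific to the mutation, add wild-type LRRK2 at matched expression.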